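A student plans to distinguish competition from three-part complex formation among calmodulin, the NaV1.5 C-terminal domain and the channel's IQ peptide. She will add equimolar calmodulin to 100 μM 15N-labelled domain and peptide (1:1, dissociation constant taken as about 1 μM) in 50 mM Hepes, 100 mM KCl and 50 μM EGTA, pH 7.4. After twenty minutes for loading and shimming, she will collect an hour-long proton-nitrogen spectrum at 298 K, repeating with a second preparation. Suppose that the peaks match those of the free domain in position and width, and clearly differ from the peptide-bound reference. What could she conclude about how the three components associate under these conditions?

Reading binding from peak positions and widths works best for small, soluble proteins that equilibrate quickly and give distinct free and bound spectra. Our references show that we can distinguish those states, so let's check the timing.

Could we be seeing a temporary state? With a 1 μM dissociation constant and a typical association rate of roughly 100,000 per molar per second or more, the peptide leaves within about ten seconds. We wait twenty minutes, so exchange would have to be around a hundred times slower to matter. Besides, slow transfer would leave peptide-bound peaks, and those have gone.

Could a three-part complex look like the free domain? Calmodulin adds about 17 kDa, which should slow tumbling and broaden the lines. We would need a very flexible attachment that also left every peak unshifted, which is implausible for a stable complex.

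So she can conclude that calmodulin competes successfully for the peptide, leaving the domain essentially free, with no substantial three-part complex. Near-complete displacement at equal concentrations implies that calmodulin binds the peptide considerably more tightly. This holds for these separate fragments without added calcium, and leaves room for a minor or very weak ternary association.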